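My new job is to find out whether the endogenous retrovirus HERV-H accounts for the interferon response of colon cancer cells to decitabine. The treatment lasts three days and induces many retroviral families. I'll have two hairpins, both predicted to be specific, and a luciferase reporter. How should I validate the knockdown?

I'd be silencing one of several inputs to a shared response. If those inputs are coupled, others may sink too, and my target collects all the credit. An inhibitor of the stress sensor PERK poses this problem: it can also reduce phosphorylation of a second sensor, IRE1α, by an unknown route.

My second sensors are the other induced families. If they fall, I'll overrate HERV-H as the RNA source.

In monocytic cells, targeting one family can lower distant ones, possibly through interferon or NF-κB feedback. I can only suspect that here, so I'll measure five inducible families alongside HERV-H, regardless of sequence similarity. I'll run each hairpin against a non-targeting control, with and without decitabine, plus no-reverse-transcriptase wells. A family counts as spared only if its confidence interval excludes a meaningful drop.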